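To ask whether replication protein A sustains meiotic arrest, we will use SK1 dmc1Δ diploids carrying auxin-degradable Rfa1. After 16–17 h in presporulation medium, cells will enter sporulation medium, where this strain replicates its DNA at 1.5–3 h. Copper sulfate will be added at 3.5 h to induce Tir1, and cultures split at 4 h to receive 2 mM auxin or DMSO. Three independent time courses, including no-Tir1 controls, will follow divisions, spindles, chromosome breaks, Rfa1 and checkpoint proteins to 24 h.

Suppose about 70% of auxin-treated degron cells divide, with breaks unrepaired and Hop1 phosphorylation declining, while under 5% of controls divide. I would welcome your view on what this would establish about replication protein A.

Without Dmc1, resected meiotic breaks persist, and the resulting single-stranded DNA is coated by replication protein A (RPA). RPA recruits Mec1–Ddc2, which supports Hop1 phosphorylation and Mek1 activity, keeping Ndt80 inactive and the cells in prophase. Cells could escape either by repairing the breaks or by losing the signal. Division with breaks still present and Hop1 phosphorylation falling points to loss of the signal.

Because RPA is also essential for replication, one might wonder whether depletion disrupts S phase, so that cells never form the breaks that trigger arrest. That would require substantial Rfa1 loss before replication finishes. Here replication occurs at 1.5–3 h, Tir1 is induced only at 3.5 h, and auxin follows at 4 h. A few late cells could not account for 70% dividing, and the breaks are observed directly. Splitting the cultures gives both arms the same history and copper exposure, while the no-Tir1 controls cover effects of auxin itself. Spindle staining distinguishes real divisions from nuclear fragmentation.

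With Rfa1 loss confirmed in the three time courses, the result would establish that RPA is required after replication to sustain dmc1Δ arrest. It would also strongly support RPA doing so by maintaining checkpoint signalling from unrepaired breaks.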